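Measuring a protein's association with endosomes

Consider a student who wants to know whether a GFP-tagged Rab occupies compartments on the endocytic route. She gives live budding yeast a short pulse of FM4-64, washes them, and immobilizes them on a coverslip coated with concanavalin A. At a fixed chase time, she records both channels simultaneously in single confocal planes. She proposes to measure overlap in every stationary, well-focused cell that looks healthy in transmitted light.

Whether this sampling is adequate depends on the organism. In Tetrahymena, immobilization can be accompanied by apparent multivesicular phagosomes that accumulate FM4-64, more often in older mounts and especially in polyethylene oxide. Because these may distort overlap, one inspects the dye channel and measures only cells with few or none.

The student's cells, however, are budding yeast. They have a cell wall and do not phagocytose, so that reason for exclusion is absent, and her proposal is sound. A large stained ring in yeast is ordinarily the vacuole membrane, the dye's normal destination. Rejecting cells for showing it would discard valid data.

She should therefore proceed with the standard calculation. Each channel is thresholded separately to produce a mask of its brightly labeled structures. The dye's overlap is the summed FM4-64 intensity in pixels belonging to both masks, divided by the summed FM4-64 intensity in the dye mask. The Rab's overlap is calculated likewise from GFP intensity and the GFP mask. She reports both values with the chase time, since the dye moves onward from endosomes.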